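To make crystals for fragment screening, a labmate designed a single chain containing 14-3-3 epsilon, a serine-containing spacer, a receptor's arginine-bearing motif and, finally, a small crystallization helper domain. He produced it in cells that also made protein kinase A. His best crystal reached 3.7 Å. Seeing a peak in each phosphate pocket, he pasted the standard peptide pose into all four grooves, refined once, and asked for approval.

Approval should wait, because the helper domain leaves the spacer open to phosphorylation. A spacer serine followed by arginines can mimic the proper motif when bound backwards, giving the same peak. For each groove, he needs to walk the density from the last conserved tryptophan of whichever subunit supplies the tail, tallying residues. A complete connection with too few for the receptor's serine favors the spacer. Forward and reversed models of each plausible site then need matched refinement. Support for this behavior is limited, but rebuilding the spacer without serine or threonine would both check and prevent it.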